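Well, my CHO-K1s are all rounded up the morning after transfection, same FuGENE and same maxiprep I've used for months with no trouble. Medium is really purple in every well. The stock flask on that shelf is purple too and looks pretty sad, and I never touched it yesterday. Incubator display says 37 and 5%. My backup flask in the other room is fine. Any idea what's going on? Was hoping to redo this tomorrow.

Your incubator has almost certainly lost its CO2, whatever the display says. Purple medium is alkaline, and the untouched flask going the same way clears your FuGENE and DNA.

Move anything worth saving into fresh, warm medium in the other room, and warn anyone sharing the incubator. Then check these in order:

1. The gas supply may have run out or been shut off. Look at the cylinder gauges, valves and tubing, and replace or reconnect as needed.
2. The sensor may be reading falsely high, which is the main suspect if there's gas and it still shows 5%. Measure with an independent CO2 meter or Fyrite, then recalibrate or call for service. Refill the water pan and let it stabilize first, since humidity affects thermal conductivity sensors.
3. The door may have been ajar or leaking overnight, so check the inner latch and gasket.

If you can't borrow a meter, put a dish of cell-free medium in each incubator for two to three hours. Purple in yours and red in the other confirms an ongoing fault.

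Tomorrow is realistic if your backup has enough cells. Seed from it today to reach about 70 to 80% confluence, keep some going as your stock, and transfect as usual using the good incubator. If it's too sparse, wait a day or two. Discard today's plate, and only move back once a test dish holds its color overnight.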